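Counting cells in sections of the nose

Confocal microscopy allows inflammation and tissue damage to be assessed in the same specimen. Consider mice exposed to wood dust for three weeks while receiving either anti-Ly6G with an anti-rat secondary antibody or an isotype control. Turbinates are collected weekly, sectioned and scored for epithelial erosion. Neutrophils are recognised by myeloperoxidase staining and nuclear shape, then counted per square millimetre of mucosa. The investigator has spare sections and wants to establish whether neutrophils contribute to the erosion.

Add a Siglec-F stain and count positive and negative neutrophils separately at every harvest. For each subset, percentage depletion is 100 × (1 − mean treated density / mean same-week control density). Over weeks, these antibodies can suppress nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones. A single density conceals which population disappeared, and therefore which was tested: continued erosion cannot exclude a role for cells that remained. Evidence for this imbalance is limited and varies between laboratories, so establish its direction and size in your own sections.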